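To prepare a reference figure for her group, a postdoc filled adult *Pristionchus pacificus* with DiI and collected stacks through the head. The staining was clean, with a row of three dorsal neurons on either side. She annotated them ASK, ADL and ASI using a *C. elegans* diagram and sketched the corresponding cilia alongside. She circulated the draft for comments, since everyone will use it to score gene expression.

The images are usable, but all three names are probably wrong. From anterior to posterior, they should read ADF, ASK, ADL. Dye uptake can differ between homologs, and in this species the putative ADF takes up DiI while ASI does not. The row keeps its appearance, so agreement with the diagram cannot validate it. Revise the figure in this order.

1. Fix ADL's identity from its axon, which is the strongest evidence available. Look for the process that stays out of the amphid commissure, meets the nerve ring laterally and sends branches dorsally and ventrally. It should lead to the posterior cell. Trust this over cilium number, since ADL has two cilia in *C. elegans* and one here.
2. Stain with DiO as a separate marker. Only ADL and the more ventral ASJ should fill. From ADL, count forward to ASK and then ADF.
3. Compare with reporters characterized in *P. pacificus*. *Ppa-odr-7* marks ADF and the more ventral AWC, and *Ppa-odr-3* marks ASK and the putative AWA. An ortholog's expression in *C. elegans* is no substitute.
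4. Redraw the endings. Give ASK and ADL one cilium each. For ADF, outline a large, irregular bulb roughly 14 µm behind the nose tip, with two cilia extending into the channel. Calibrate that distance on pilot stacks, and allow that bundled cilia may look single.
5. Check the sketch against the whole amphid. The channel should hold 13 cilia from 11 neurons, none winged, while AFD's fingered ending stays in the sheath. The putative AWA also has two cilia but remains unstained. Do not identify cells by sheath entry order or channel position, which can vary between left and right.

State in the legend that these are provisional homologies and do not demonstrate function. The ultrastructural evidence is sparse, and ADF is named chiefly for its ending. Anyone scoring dauers, other stages or other species should remap the cells from axons, positions and independent markers.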